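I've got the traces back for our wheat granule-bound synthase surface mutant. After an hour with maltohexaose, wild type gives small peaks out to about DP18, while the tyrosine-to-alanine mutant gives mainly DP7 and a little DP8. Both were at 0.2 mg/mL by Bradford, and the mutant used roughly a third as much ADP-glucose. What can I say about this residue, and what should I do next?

The substitution lowers apparent activity on maltohexaose about threefold. My best bet is that the tyrosine helps bind glucan, as surface aromatics often do, but you can't yet claim a role in processivity. Granule-bound synthase may only become processive from about DP8, which your mutant's products have barely reached. A slower enzyme would also give mainly DP7, and Bradford doesn't tell you how much protein is active.

- Start by comparing products at equal ADP-glucose consumption, before it runs out, on both maltohexaose and maltooctaose. Sample wild type at 10, 20 and 60 minutes and the mutant at one and three hours (both earlier on maltooctaose), adding a one-hour reaction with triple the mutant in case it decays. Matching profiles suggest simple slowing, while persistently shorter products support a defect in retaining or extending longer chains.

- The threshold is uncertain for wheat, so measure both proteins' initial rates on equimolar DP6, DP7 and DP8, and use them to simulate release after every addition. An early tail beyond that prediction suggests processivity.

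- Check the protein by gel densitometry, thermal shift and size exclusion, ideally on a second prep, to exclude lower purity or poor folding.

- Titrate both acceptors at saturating ADP-glucose. Rescue at high acceptor concentration points to weaker binding, and a starch pull-down or affinity gel tests polymer binding directly.

If binding is weaker, make the phenylalanine mutant, since recovery would support aromatic stacking. For now, you can write that the mutation "reduces activity and yields shorter products under these conditions."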